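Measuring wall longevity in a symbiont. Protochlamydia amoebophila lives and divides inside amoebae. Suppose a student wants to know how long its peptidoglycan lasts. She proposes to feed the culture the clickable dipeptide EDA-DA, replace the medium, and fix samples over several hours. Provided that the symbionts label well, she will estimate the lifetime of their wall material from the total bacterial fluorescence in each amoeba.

The fluorescence in each sample is the label built in during the pulse, minus what has left, plus whatever has been incorporated since. Reading a lifetime from it assumes that the last term is zero.

That assumption is unsafe for replicating Chlamydia trachomatis L2 in cycloheximide-treated mouse fibroblasts. Blocking MreB, a protein needed for its peptidoglycan synthesis, removes ring signal within an hour. Lifting the block restores signal without more probe, even amid excess unlabeled D-Ala-D-Ala. Either normal turnover is fast or the drug sets off breakdown, and these chases cannot tell which.

A different bacterium and host require their own test. The student should establish that an MreB inhibitor, such as MP265, quickly stops labeling, then compare totals after an hour's chase with and without it. She should wash further inhibited cultures and fix them after 30 and 60 minutes in plain medium. Brightening indicates stored or recycled label. Continued darkness settles nothing alone, so she should confirm with fresh probe that synthesis resumes.

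Wherever the plain chase matches a verified blocked chase, she can use it as planned. Otherwise, she should present it as net retention and name any drug-dependent decrease as loss under inhibition.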